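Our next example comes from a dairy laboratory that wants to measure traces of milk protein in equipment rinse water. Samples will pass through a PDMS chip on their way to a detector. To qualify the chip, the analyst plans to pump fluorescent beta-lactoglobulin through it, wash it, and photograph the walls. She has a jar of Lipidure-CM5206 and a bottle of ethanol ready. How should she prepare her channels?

Most of you would dissolve the one in the other, pleased that ethanol hardly swells silicone. Yet walls treated that way can collect about as much protein as untreated walls. Swelling seems to be what makes this coating hold. We think the expanded network admits polymer chains and grips them when the solvent leaves.

So write down one volume of absolute ethanol, nine volumes of chloroform, and 0.5 percent polymer by weight. For 2 mL plus 18 mL, that means about 143 mg. She works in a hood with glass and PTFE, tries a brief exposure on a sacrificial chip, then fills and empties her bonded channels. She dries them until they regain their shape and stop losing weight, and rinses with buffer.

Now her photographs become useful. With exposure held constant, she subtracts background and divides coated brightness by untreated brightness. A ratio near one means no protection. What little evidence we have concerns albumin, so she must also confirm that trace beta-lactoglobulin actually reaches the outlet.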